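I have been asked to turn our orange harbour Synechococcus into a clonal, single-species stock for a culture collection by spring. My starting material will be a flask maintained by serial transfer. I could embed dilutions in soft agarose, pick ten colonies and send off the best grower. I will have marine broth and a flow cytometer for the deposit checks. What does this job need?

A lone colony guarantees little, since pour-plate picks often include heterotrophs. I will test the flask first and, if it is contaminated, get heterotrophs under half of all cells, preferably under a tenth, by transferring during exponential growth.

Then I will try filters, which work for several Synechococcus strains, though ours may differ. I need 0.3% low-melting-point agarose in Pro99 seawater with 1 mM fresh sulfite and 6 mM bicarbonate, seeded at 35°C with 100,000 Henriciella/mL. Once it sets, I will add a 0.2 µm polyethersulfone filter and immediately spot twelve 10 µL drops at 125 cyanobacteria/mL. They must dry fully before I seal the plate. Denser spots and a pour plate will be my growth controls.

After four to six weeks upright, I will pick generously from the sparsest spots, whose colonies are probably clones. Each pick gets a broth test, then SYBR Green cytometry after growth and after scale-up. Dirty picks can come clean on replating, so I am booking time for two rounds.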